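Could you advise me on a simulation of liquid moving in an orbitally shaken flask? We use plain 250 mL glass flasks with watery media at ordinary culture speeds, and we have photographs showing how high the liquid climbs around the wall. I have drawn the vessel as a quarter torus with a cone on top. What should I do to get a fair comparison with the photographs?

Redraw the wall before running anything. Your two shapes meet at a kink that real glass lacks. Although the offset is under a millimetre, it can lower the simulated crest and tail by up to about 15 mm and add a false shoulder. The size elsewhere than one operating condition is uncertain, so run both shapes to check yours.

Measure maximum inner radius R, corner radius r and cone angle α from vertical. Extend the arc through 90° + α, meeting the cone at height r(1 + sin α) and radius R − r(1 − cos α). This removes most of the error, whereas wetting adjustments change little.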